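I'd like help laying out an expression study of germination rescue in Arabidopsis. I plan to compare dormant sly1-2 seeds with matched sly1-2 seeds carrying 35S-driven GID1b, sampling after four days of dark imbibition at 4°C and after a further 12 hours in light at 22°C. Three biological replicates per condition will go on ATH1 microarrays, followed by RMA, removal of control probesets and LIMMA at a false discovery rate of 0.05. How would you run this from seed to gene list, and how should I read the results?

The handling matters because dormancy responds to apparently neutral treatments. Dry storage after-ripens seeds, bleach can weaken their coats, and nitrate and light promote germination. These would mislead you if they differed between genotypes, but matched lots handled together share them. Keep selection agents off the assay plates, since they would stress only one genotype. Cold imbibition could erase the contrast in ordinary dormant seed, but sly1-2 dormancy largely withstands it.

You might also wonder whether abundant GID1b distorts the false discovery adjustment. That adjustment uses ranked p-values, so one extreme result among roughly 22,800 probesets barely moves the threshold, and if anything relaxes it. RMA's quantile normalisation is similarly insensitive to one transcript. Neither will hide other genes.

I would grow both lines together, harvest three independent lots each, after-ripen them for the same short period, and sterilise and plate them identically. Collect the cold samples under dim green light and the others after 12 hours in light, freezing immediately and keeping parallel plates to confirm rescue. Use an extraction suited to seed oil and polysaccharides, check RNA integrity, and randomise labelling and hybridisation of the 12 samples. Inspect array quality, run RMA on all arrays together and remove the control probesets. In LIMMA, fit the four groups, accounting for shared seed lots, and test genotype at each time and the genotype-by-time interaction at an FDR of 0.05. Confirm GID1b overexpression by coding-region qPCR, since the array's 3′ probes may miss part of the transgene.

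Your plan is sound. Read the lists as transcripts associated with GID1b-mediated rescue at each stage, including indirect consequences of progress towards germination. The interaction identifies different responses to the combined shift in light, temperature and time. A short list would be credible, because GID1b can relieve DELLA repression at the protein level, and three replicates will miss small changes.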